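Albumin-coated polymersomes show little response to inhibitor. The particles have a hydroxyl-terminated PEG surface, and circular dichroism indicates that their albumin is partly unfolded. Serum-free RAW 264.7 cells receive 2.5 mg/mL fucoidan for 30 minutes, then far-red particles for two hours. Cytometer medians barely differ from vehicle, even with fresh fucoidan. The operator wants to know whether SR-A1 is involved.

Fucoidan may be enhancing particle uptake while also blocking the receptor, leaving little net change. Repeat the run with protein-free polymersomes alongside the coated ones, using washed cells without serum. Subtract cell-only background, divide each fucoidan median by its vehicle median, and compare the two ratios across biological replicates. Expect the protein-free ratio to exceed one, but measure it, because its size is not established. If it does, a coated ratio near one may reflect hidden blockade. Follow up with SR-A1 knockdown before dismissing the receptor.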